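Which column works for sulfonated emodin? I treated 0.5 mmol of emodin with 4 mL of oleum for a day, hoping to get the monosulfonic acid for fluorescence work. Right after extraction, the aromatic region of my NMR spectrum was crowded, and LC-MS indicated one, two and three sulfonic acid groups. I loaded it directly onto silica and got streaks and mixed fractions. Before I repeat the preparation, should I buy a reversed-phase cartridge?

Ordinary silica should do, provided you load it about three hours later. Your crude had not finished changing. With excess sulfur trioxide removed, the extra groups come off again, probably because residual acid catalyzes their hydrolysis.

The extent of this is surprising. Directing effects might persuade you that the trisulfonic acid would drop one group and stall at a stable disulfonic acid. In fact, no disulfonated isomer of emodin persists, and the mixture settles on essentially one monosulfonic acid without any heating. Neither a better column nor a gentler reagent is needed.

Run the sulfonation as before, at about 8 mL of oleum per mmol for 24 hours at room temperature. Quench onto ice, extract into ethyl acetate, dry normally and strip the solvent. Get a baseline proton spectrum promptly, noting how long ago you quenched.

Now comes the essential part: put all of the crude in acetonitrile/hexane and leave it stirring at room temperature. Avoid bicarbonate washes and prolonged drying beforehand, because removing acid and water could hold the conversion back.

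Check by NMR at the one-hour and three-hour marks. These solvents form two layers, so examine both, plus any solid, or a compound that has merely separated out will seem to have reacted. For each species, divide a clean integral I by its number of protons n, then calculate xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ). Include an internal standard to verify that the amount of product increases. Growing emodin signals warn of too much desulfonation.

When no polysulfonated signals remain, elute from silica with 10:1 ethyl acetate/ethanol. Expect a yield of around three quarters. The product should have three aromatic protons and [M−H]⁻ at m/z 349.00, but you need two-dimensional NMR to prove the substitution site.

The individual contributions of water, acid and solvent have not been worked out, and the evidence is limited to emodin, so monitor any analogue afresh.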